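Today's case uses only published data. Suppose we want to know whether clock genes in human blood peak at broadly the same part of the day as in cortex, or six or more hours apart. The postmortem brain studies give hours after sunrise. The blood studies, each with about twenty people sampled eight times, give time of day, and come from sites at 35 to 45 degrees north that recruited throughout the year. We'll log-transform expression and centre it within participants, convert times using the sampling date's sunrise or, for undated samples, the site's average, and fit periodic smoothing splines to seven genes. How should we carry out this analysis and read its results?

The undated samples carry a timing error, because sunrise at these latitudes moves roughly one to two hours either side of its annual average. With recruitment throughout the year, those errors largely cancel, slightly flattening the fitted curves while barely moving their peaks. Even uneven recruitment could not plausibly create or conceal a six-hour separation, so we can use the site average.

We express each sample as hours after sunrise, modulo 24, and fit a 24-hour periodic spline for each gene and dataset. Centring within participants removes baseline differences in blood, while brain donors, who each contribute one time point, are centred across the cohort. We estimate peaks only for genes that are clearly rhythmic in both tissues, then bootstrap whole individuals to obtain intervals for the circular difference, so that hours 23 and 1 are two hours apart.

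A difference near zero with an interval well short of six hours means broadly similar timing. An interval lying at six hours or beyond supports a major offset, and one spanning both possibilities leaves that gene unresolved.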